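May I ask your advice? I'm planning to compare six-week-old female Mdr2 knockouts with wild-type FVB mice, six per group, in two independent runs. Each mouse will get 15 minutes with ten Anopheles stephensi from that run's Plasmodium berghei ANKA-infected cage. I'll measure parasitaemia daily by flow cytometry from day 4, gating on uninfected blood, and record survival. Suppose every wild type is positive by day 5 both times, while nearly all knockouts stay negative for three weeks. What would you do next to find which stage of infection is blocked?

That would look like strong resistance in the knockouts. Bites do deliver uneven doses, so could they simply have received too few sporozoites? Each mouse faces ten mosquitoes from the same cage, and all twelve wild types became infected promptly. Chance underdosing wouldn't fall almost entirely on one genotype twice, so I'd move on to locating the block.

I'd give both groups counted sporozoites intravenously, bypassing the skin, then measure liver parasite 18S rRNA at about 4 and 44 hours and count and size liver forms in sections. I'd follow other mice for parasitaemia, and give a separate cohort infected red cells to bypass the liver.

If intravenous sporozoites restore normal infection, the barrier lies at the bite or in the skin. Low early liver signal suggests failed arrival or invasion, while a later deficit suggests failed development or clearance. Poor growth after transfusion implicates the blood stage. Since Mdr2 exports phospholipid from hepatocytes, my bet is the liver, but the resistance itself stands.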